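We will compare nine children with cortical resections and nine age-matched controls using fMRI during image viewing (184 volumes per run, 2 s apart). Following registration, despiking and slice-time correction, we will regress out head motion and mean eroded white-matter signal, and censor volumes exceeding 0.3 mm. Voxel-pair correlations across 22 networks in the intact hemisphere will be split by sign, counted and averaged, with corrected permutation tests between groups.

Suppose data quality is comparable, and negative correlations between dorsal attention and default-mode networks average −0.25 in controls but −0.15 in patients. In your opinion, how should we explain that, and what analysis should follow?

Before interpreting negative correlations, it is worth asking whether preprocessing made them. Regressing out the global mean forces correlations to balance around zero, but you are removing an eroded white-matter signal, which contains little cortical signal and imposes no such constraint. It can still shift correlations somewhat. To explain a 0.10 group difference, though, it would have to remove substantially different amounts of shared signal in the two groups. With comparable data and a mask clear of grey matter and resection cavities, that is unlikely. Dorsal attention and default-mode activity also commonly oppose each other during visual engagement.

Splitting by sign deserves a thought too, because averaging only negative values gives a negative number even for noise. With 184 autocorrelated volumes, that floor might be roughly −0.1 for a single run. Comparable noise and retained volumes give both groups a similar floor, so it would not create the gap, although it means −0.15 should not be read as strong residual anticorrelation.

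Provided the difference survives your corrected permutation test, I would explain it as weaker opposition between dorsal attention and default-mode networks in the patients' intact hemisphere, consistent with reduced functional segregation during image viewing. The comparison alone cannot attribute that to postoperative reorganisation rather than the preceding disease or medication, or show that it is compensatory.

Next, examine each child's full, unsplit distribution of Fisher-transformed correlations for this network pair, alongside the positive and negative counts. That will show whether the whole distribution has shifted or a subset of strongly negative pairs has weakened. Map those pairs, compare within-network connectivity, and check whether the effect is specific among your 22 networks. Then explore its relation to attention performance, resection extent and age at surgery.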